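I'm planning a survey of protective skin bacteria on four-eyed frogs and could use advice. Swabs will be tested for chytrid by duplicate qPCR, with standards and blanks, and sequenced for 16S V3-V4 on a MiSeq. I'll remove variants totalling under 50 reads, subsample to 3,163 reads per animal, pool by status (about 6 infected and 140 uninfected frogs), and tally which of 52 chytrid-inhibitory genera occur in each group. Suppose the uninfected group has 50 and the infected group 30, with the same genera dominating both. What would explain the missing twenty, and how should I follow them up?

Consider how hard you have searched each group. Subsampling equalises reads per frog, but pooling gives you about 19,000 reads from six infected frogs against 443,000 from 140 uninfected ones, a 23-fold difference in both animals and reads.

That is easily enough to lose twenty genera. A genus detectable on 10% of frogs, regardless of infection, has a 53% chance of being missed in six. At 5% prevalence, it is missed 74% of the time. Both are almost certain to appear among 140. Your 50-read filter won't remove this imbalance, since a variant can pass on the strength of one frog. Common genera will appear in both pools, which fits your shared dominants.

The likeliest explanation is therefore that the missing twenty are rare or patchy genera that six frogs failed to capture. The tally alone is not evidence that they protect frogs or that infection removes them. Before culturing any, draw six uninfected frogs at random a few thousand times, matching site and life stage where possible, and count inhibitory genera in each draw. I expect 30 to fall within that distribution. Also compare inhibitory richness and relative abundance per frog, and check each missing genus's prevalence among uninfected animals. It needs to be around 40% before absence from six is surprising, even without correcting for multiple comparisons. Only if a deficit survives would I pursue those genera, by swabbing more infected frogs and testing isolates against chytrid, since inhibition varies among strains within a genus.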